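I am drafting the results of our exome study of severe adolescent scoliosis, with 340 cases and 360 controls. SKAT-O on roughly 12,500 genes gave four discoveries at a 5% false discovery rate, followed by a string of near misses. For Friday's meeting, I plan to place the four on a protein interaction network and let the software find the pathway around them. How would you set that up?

A figure built from those four would probably omit much of any real pathway and could wrongly suggest that none exists. HotNet2, which I would use, spreads too little heat to recruit genes that start cold. It may also refuse fewer than 20 inputs. Your near misses have to be on the list from the start.

Apply the Benjamini–Hochberg adjustment to every tested gene, then count network genes with q < 0.5. With at least 20, use that set. More likely you will fall short, in which case use the 20 lowest p-values in the network. Enter −log p as their heat and zero elsewhere.

Resist topping up to 50 or 100, where false members can outnumber true ones. A bend in the local FDR curve is also too unreliable to define the list.

On Friday, show the subnetworks at all four δ edge thresholds, marking recurring genes, and show unconnected discoveries alongside. Present members as candidates with their individual evidence, because a significant subnetwork does not confirm everything in it.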